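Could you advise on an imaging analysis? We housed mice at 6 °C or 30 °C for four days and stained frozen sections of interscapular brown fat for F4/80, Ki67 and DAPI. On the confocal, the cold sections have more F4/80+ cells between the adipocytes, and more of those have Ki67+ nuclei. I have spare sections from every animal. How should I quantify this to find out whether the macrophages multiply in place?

First establish which cells own those Ki67+ nuclei. Cold expands monocyte-derived dendritic cells in brown fat, and they also carry F4/80. Single-cell data place proliferation mainly in dendritic cells, so your double positives may not be macrophages.

1. Stain spare sections for F4/80, CD64, MerTK, CD11c, MHCII, Ki67 and DAPI, using sequential rounds if necessary.
2. Segment cells in z-stacks so that each nucleus is assigned to the right membrane.
3. Score CD64+MerTK+ cells as macrophages and CD11c+MHCII+ cells among the remainder as dendritic cells. MHCII alone will mislead you, since resident macrophages express it.
4. For each mouse, report each subset's density, Ki67+ fraction and share of all F4/80+Ki67+ cells.
5. Confirm with a two-hour EdU pulse on day three or four, claiming macrophage division only if labelling rises with dendritic cells excluded.

The dendritic cell explanation rests on transcripts from one depot and time point, so your staining will be a real test of it. Until then, label both your counts and your Ki67 results "F4/80+ myeloid cells".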